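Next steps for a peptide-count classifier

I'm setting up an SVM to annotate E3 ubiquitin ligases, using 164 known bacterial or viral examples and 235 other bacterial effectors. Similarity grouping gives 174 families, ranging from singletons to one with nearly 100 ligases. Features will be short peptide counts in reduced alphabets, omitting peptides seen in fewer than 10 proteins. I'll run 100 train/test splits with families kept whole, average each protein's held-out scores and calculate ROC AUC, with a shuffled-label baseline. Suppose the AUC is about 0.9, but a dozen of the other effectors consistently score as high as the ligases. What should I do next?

The largest family supplies about 60% of your ligases, so it is fair to ask whether it alone produces the 0.9. It is held out whole, so it can only score well through features learned from other families. And even if it ranked perfectly, the remaining ligases would need an AUC of roughly 0.75 to give that total. The pooled figure may flatter performance on a typical family, but there is signal beyond the big one, and the high scorers deserve attention.

Your negatives are effectors not known to be ligases, and many have probably never been tested. Consistently high held-out scores could therefore mark unannotated ligases, although some will simply share repeats or composition with them.

Treat the dozen as candidates, keeping their original labels for the reported AUC. See how many separate families they represent, then use profile searches and predicted structures to look for RING, U-box, HECT-like or NEL folds and plausible catalytic residues. Test the best in a ubiquitination assay with E1, a panel of E2s, ubiquitin and ATP, alongside a known ligase and a no-E2 control.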